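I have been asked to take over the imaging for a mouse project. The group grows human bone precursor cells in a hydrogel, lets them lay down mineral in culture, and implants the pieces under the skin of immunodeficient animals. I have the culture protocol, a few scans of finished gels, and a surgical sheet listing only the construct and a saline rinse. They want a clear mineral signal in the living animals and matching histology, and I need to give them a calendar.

I should book scans for weeks 1, 2 and 3 and finish the terminal work by week 3. My instinct would be to wait for the existing mineral to seed more, but I see no osteoinductive factor on the surgical sheet. Without one, the mineral can resorb, and from about week 5 I might have almost nothing to image.

First, I will ask the surgeon directly whether BMP-2 goes in at implantation, since that decides the calendar. I will put the same question to any paper whose timing I borrow. If its long-lived implants received BMP-2, its untreated controls are my guide.

Next, an early schedule needs gels that are visible straight away. I will request a supersaturated calcium and phosphate treatment during the first three days of osteogenic induction, then check each piece by CT before surgery. I must remember that a bright gel can still fade.

I also need to ask whether anyone wants a long-lived target, trabecular bone or marrow. Any one of those justifies adding BMP-2 at implantation. If the source of the mineral matters, I will have to verify it, because host cells may contribute and the enriched medium can deposit mineral chemically.

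The evidence behind these dates is slim, and our donor, gel or mineral load could shift them. Before committing the main cohort, I will follow a few implants weekly through week 5, using one threshold and a hydroxyapatite phantom. Mineralized volume times mean mineral density gives me content, and dividing by each implant's own baseline gives me retention. I will set the harvest before retention drops substantially and confirm mineral in the explant sections.

If the group later moves to bone defects, dense ceramics or gels that release growth factors, I will work out a fresh schedule, because this window does not cover them.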